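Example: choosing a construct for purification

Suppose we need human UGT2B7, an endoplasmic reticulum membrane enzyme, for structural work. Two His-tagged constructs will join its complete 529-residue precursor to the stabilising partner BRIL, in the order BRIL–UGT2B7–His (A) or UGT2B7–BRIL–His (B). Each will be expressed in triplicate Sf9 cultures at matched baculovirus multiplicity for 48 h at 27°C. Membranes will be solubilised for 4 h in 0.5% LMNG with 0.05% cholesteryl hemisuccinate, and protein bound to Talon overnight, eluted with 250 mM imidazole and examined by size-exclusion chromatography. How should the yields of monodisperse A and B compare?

B should give substantially more monodisperse protein, and A may give very little.

The constructs contain the same parts, so the question is whether BRIL's position affects how the enzyme reaches the membrane. UGT2B7 begins with a cleavable signal peptide of roughly 23 residues. This directs the large catalytic domain into the ER lumen, where it is glycosylated and folds, anchored by one helix near the C-terminus.

In A, roughly 105 residues of rapidly folding BRIL emerge from the ribosome ahead of that signal. Internal signals can work, but one adapted to the N-terminus is likely to function poorly behind a folded domain. Chains that fail to enter the ER will tend to be degraded or aggregate, and LMNG will not refold them. Any that are extracted can still bind Talon, but should run mainly near the void volume. Even where targeting and signal cleavage succeed, cleavage removes BRIL, so the product is no longer the intended fusion.

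In B, the signal peptide is in its normal position and BRIL follows the short cytosolic tail. This masks the C-terminal dilysine retrieval motif, but should leave insertion and luminal folding intact.

B is therefore the construct to take forward, although the size of its advantage must be measured. A poor yield from A would reflect the blocked signal peptide and say little about BRIL as a stabiliser. To test an N-terminal fusion fairly, use signal peptide–BRIL–mature UGT2B7–His.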